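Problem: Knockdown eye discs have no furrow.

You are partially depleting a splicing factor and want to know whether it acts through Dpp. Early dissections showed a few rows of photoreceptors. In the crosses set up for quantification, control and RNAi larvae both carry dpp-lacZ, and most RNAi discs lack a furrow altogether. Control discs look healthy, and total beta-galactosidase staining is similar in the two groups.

The usual response is to report an initiation defect, reasoning that a reporter present in both groups cancels out. That assumes it affects healthy and depleted tissue equally. In fact, dpp-lacZ can leave controls untouched while converting a slow furrow into an absent one. The mechanism is unsettled, so test for the interaction directly.

Set up crosses giving driver alone, driver plus reporter, driver plus RNAi, and driver plus both. Use siblings where possible and one incubator, since temperature also alters knockdown strength. Stain for Elav, count discs with furrows, measure the eye field, and divide Elav-positive area by field area.

If the RNAi does more damage with dpp-lacZ present, regard that chromosome as a modifier. Base your diagnosis on discs without it, where posterior medial photoreceptors demonstrate initiation. Rearing a further set at 18°C may reveal lagging lateral edges. Assess Dpp by phospho-Mad staining in reporter-free discs too.

If both knockdown groups are equally affected, with scope to get worse, keep the reporter and investigate temperature and stock identity.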